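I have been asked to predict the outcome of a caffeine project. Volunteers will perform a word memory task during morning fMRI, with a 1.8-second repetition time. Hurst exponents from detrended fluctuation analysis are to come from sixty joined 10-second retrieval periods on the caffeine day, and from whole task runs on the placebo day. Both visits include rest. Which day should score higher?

The treatment changes along with the way the series is built. A measure of temporal dependence can move merely because time has been edited, possibly because a recurring pattern is altered or fewer scales remain usable. My caffeine data get the editing and my placebo data escape it. I expect caffeine to score higher, perhaps by 0.2 to 0.3, even if it does nothing, and we could announce a false drug effect.

Short, phase-locked BOLD segments, once joined, generally exceed the intact run's exponent and approach segmented rest. So I will extract the same sixty retrieval periods on both days. I will also cut each day's rest into 10-second pieces, shuffled and matched for total length. After fitting over a shared straight range of small scales, I will compare spliced caffeine with spliced placebo within each region.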